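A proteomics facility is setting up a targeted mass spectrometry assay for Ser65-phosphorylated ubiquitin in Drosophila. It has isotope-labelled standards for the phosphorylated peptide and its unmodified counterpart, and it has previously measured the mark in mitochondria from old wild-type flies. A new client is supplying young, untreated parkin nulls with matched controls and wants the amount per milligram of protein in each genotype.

The customary route is to isolate mitochondria before digestion, but in parkin nulls this can conceal most of the increase. Their mark lies chiefly on bloated, disrupted muscle mitochondria, which may leave with the debris or break into pieces that pellet slowly. Neither fate has been demonstrated.

Suppose the flies contain an amount P, a proportion r survives preparation, and an amount Q of heavy standard is then added. The instrument reports:

Light/heavy ratio = rP/Q.

The standard corrects only for losses after its addition. The apparent fold change is therefore the true one multiplied by r(mutant)/r(control). ATP5A cannot supply that factor, because the marked organelles have little of it. The remedy is to make r independent of organelle shape by adding detergent first.

1. Collect males aged 2–3 days, including Pink1 nulls as a negative control.
2. Chill 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS, and add protease and phosphatase inhibitors.
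3. Disrupt up to 20 intact flies per 180 µL with 1.4 mm ceramic beads, in three 10-second pulses with cooling. Hold on ice for 10 minutes.
4. Centrifuge at 21,000 × g for 5 minutes. Take 90 µL, repeat for 10 minutes, and retain 50 µL.
5. Assay protein and immunoblot 30 µg to confirm that the mutant elevation is present.
6. Take equal protein amounts, pooling tubes as needed. Remove detergents, digest with trypsin and add the standards.
7. Reserve an aliquot for unmodified ubiquitin, enrich phosphopeptides from the remainder, and measure both.
8. Multiply each light/heavy ratio by its Q and divide by the milligrams digested.

Pilot the input, since sensitivity in total lysate needs checking on your instrument. Young controls may be undetectable, as their traces normally require milligrams of mitochondria. In that case, report an upper limit for them and a minimum fold change.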